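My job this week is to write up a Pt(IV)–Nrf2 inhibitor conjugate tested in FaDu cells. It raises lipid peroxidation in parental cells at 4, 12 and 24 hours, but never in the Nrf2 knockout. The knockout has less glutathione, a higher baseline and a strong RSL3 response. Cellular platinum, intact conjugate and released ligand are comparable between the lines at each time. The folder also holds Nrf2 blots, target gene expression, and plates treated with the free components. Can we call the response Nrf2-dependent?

A flat knockout response can mislead when the deletion also slows the reduction that unpacks a prodrug. The cells then lack active drug as well as the target. That would appear as less released ligand for the same cellular platinum, while an uptake defect would appear as less platinum overall. Here platinum, intact conjugate and free ligand all match over the same period as the peroxidation readings. The knockout received and activated the drug, so I can use the ordinary interpretation.

The low glutathione doesn't change that. Results on its role vary from lab to lab, and protein cysteines can also reduce Pt(IV). The way to check a given compound is to measure release in the cells, which has been done.

First, I'll confirm from the blots and target gene expression that the knockout lacks Nrf2 function, as I would for any edited line.

Second, I'll plot the peroxidation readings for vehicle and conjugate at each time, so that the different baselines are visible. RSL3 goes on the same axes to show that the knockout signal could have risen.

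Third, I'll divide each treated value by its own genotype's vehicle value within each independent experiment. I'll test whether the treatment effect differs between genotypes, since significance in one line and not the other is not itself a comparison.

Fourth, I'll use the existing free-component plates to describe what each payload contributes. Dependence on Nrf2 doesn't make platinum dispensable. If the ligand lowers Nrf2 targets without raising peroxidation alone, I'll call it a possible sensitizer.

Finally, I'll put the exposure data beside the main panel and write that the response is lost in the knockout despite comparable uptake and release, supporting Nrf2 dependence in these cells. I need no further activation experiments and can start drafting today.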